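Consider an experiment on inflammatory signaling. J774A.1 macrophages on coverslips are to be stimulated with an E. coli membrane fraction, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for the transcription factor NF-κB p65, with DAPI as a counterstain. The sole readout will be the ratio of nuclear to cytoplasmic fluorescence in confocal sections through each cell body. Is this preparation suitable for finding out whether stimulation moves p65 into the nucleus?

The preparation is suitable. Permeabilization is chosen to give antibodies access to the structure being measured while keeping that structure in place.

For these cells, the choice needs special care when the structures of interest are the large extracellular vesicles that they carry after stimulation. Those vesicles detach from paraformaldehyde-fixed cells in as little as 0.01% SDS plus 0.004% Triton X-100. Anyone counting them or staining their contents needs trace detergent and gentle washes, and must still regard the counts as minimum values.

Here, however, both terms of the ratio come from within the cell body. Surface vesicles enter neither term, so their retention has no bearing on the question. What matters is that the antibody reaches the nucleus, and 0.1% Triton is a standard way of achieving that.

Permeabilize for about 10 minutes, then block and stain stimulated and unstimulated coverslips alike. Outline each nucleus from the DAPI image, draw a ring of cytoplasm around it, subtract background from both, and compare the ratios of mean intensity between the groups.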